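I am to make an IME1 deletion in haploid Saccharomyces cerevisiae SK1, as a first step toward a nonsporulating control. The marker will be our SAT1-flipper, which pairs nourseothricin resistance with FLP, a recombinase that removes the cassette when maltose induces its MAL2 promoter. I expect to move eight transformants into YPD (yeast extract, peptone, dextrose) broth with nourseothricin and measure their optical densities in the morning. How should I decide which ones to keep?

PCR has to decide that. In the W303 background, cells with this cassette at SEF1 grow on nourseothricin agar yet do poorly in nourseothricin broth. Whether SK1 with an IME1 insertion shares the trait is unsettled, but if it does, my morning readings would condemn correct deletions.

So I will maintain all eight on YPD agar with 10 or 75 µg/mL nourseothricin, at a dose that stops untransformed SK1, and genotype them from there. Before depending on liquid selection, I'll start a verified clone and its parent at equal density in YPD with 0, 10 and 75 µg/mL drug, and streak matching plates. I'll read densities the next day and plates after two to three days.

Any broth that supports the clone well while stopping the parent is fine to use. If only agar does that, I'll stay on agar, and scraping selective patches will be my first attempt at getting more cells. Every PCR-confirmed deletion goes into the collection, however thin its tube looks.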